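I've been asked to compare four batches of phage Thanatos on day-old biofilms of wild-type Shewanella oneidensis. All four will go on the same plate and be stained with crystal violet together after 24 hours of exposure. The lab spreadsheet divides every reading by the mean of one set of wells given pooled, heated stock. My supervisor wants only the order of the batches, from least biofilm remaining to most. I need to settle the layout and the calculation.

The heated wells make me pause. Heated Thanatos stock may add biofilm of its own, and a raised denominator would make removal look greater than it is. Labs differ in what they find, so if I were measuring how much a batch removes, I would divide by plain-medium wells and check our heated stock as its own treatment.

But I only have to deliver an order, and all four batches share one strain, one time point and one denominator. If batch A leaves less stain than batch B, then A/H is smaller than B/H for any positive heated-well mean H. Whatever the heated stock does, it can't swap two batches. The spreadsheet is fine for this job.

Here is what I'll do.

1. I'll heat the pooled stock at 75°C for 60 minutes and confirm that it forms no plaques.
2. I'll seed wells with 200 µL of culture at an OD600 of 0.15, leave some with sterile medium as blanks, and incubate for 24 hours.
3. I'll dilute each batch to about 10^6 PFU per 10 µL and add that volume to replicate wells spread across the plate. The shared reference wells get 10 µL of diluted heated pool.
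4. A day later, I'll wash, stain, rinse, dissolve the bound dye and read all the wells together.
5. I'll subtract the blank, average each group, and divide each batch's mean by the heated mean.
6. I'll run three independent experiments and take the geometric mean of each batch's ratios, noting any batches that trade places between runs as too close to separate.

Then I'll label the column "biomass relative to heated stock", sort it from lowest to highest, and send my supervisor that order.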